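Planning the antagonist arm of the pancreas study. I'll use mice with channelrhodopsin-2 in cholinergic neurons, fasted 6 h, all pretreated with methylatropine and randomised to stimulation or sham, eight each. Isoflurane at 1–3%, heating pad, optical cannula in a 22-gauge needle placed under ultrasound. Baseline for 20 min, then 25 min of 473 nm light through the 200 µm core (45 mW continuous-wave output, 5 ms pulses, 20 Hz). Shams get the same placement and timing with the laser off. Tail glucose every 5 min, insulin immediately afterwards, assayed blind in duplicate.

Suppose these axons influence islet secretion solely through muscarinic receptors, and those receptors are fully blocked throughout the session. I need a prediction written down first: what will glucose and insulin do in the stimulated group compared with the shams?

Let's imagine that glucose falls in the stimulated mice and we wrongly infer a non-muscarinic pathway. What could our shams have missed? They share the needle, drug and anaesthetic, but receive no light, so we should check whether the laser itself could release insulin.

Our 5 ms pulses at 20 Hz give a 10% duty cycle, so 45 mW becomes 4.5 mW on average. Blue light is absorbed close to the tip, where we might get roughly a degree or two of warming, limited by conduction and blood flow. To shift systemic insulin and glucose, we would need to disturb a substantial share of the islets, yet they are scattered through the gland and very few lie in that small volume. Heating is therefore unlikely to matter.

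The axons will still fire and release acetylcholine, but under our assumption their only route to islet secretion is blocked.

So we write down no stimulation-dependent insulin rise and no glucose fall: the glucose curves and final insulin should be indistinguishable from shams. The traces needn't be flat, because isoflurane tends to suppress insulin and raise glucose, but that drift should affect both groups alike.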